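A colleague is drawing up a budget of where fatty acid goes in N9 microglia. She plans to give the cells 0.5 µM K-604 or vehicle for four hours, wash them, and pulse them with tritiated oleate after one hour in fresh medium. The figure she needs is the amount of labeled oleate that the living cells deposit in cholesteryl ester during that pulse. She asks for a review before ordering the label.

An oleate pulse after K-604 removal deserves a second look, because washed N9 cells esterify well above vehicle levels. That misleads anyone using the pulse to time the recovery of the ACAT enzyme, whose activity merely returns to vehicle levels in about an hour. Timing that recovery calls for lysates assayed in mixed micelles with excess cholesterol.

Her budget, however, needs the amount of label that living cells actually put into ester. Any surge belongs in that amount, whatever causes it, and a lysate assay would leave it out. The pulse is the right measurement, and she can run it as usual.

1. Seed replicate wells at equal density, and treat with K-604 or a matching amount of solvent for four hours.
2. Wash all wells identically with warm medium, and leave them drug-free for the planned hour.
3. Add tritiated oleate bound to albumin, keeping its concentration, specific activity and time at 37°C the same in every well.
4. End the pulse on ice, rinse with cold buffer and lyse the cells, saving a portion for a protein assay.
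5. Extract the lipids with chloroform:methanol (2:1), and separate them by thin-layer chromatography beside a cholesteryl ester standard.
6. Count the ester band and subtract the blank. Convert to disintegrations per minute, then divide by the specific activity of the oleate and by the protein in the extracted portion.
7. Report labeled oleate incorporated per milligram of protein for both groups, stating the pulse length and the time since washing.

If the treated wells come out higher than vehicle, she should enter that value in the budget as esterification by living cells. The plan is approved, and she can order the label.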